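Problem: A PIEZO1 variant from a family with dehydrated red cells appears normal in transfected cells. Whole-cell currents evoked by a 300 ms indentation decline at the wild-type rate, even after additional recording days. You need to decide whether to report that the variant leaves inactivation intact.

These traces can result when force drops under a motionless probe, probably deactivating channels whether or not they inactivate properly. Extra recordings cannot fix this. Switch to cell-attached pressure clamp for variant and wild type. Apply 500 ms steps at three near-saturating pressures, usually −50 to −60 mmHg, and average peak divided by end current. Also measure how much 500 ms at −20 mmHg reduces an immediately following −60 mmHg response. Report intact inactivation only if both match wild type. Not every lab sees the same discrepancy, so check it using an established inactivation-defective variant.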